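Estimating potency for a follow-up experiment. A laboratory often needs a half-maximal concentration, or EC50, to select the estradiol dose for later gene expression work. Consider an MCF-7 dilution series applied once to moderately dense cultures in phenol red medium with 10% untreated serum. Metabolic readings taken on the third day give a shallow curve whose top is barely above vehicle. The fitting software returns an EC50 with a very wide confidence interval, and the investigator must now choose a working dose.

An EC50 cannot be estimated reliably without a clear response, so the culture conditions need attention before the fit does. In standing medium, breast cancer cells appear to accumulate secreted factors that compress the difference between treated and control growth. Extending the dose range, repeating doses or adding volume does not clear these factors. Nor does a shallow curve demonstrate saturation, as the serum contributes only about 7 pM estradiol.

Repeat the series with roughly 10,000 cells/mL. Once the cells have attached overnight, exchange all the medium for fresh medium containing each final concentration, holding solvent constant. Renew it completely every day, in vehicle wells too. Compute (treated − blank)/(vehicle − blank), verify the effect by counting subconfluent cultures, and fit against log concentration only when both plateaus are defined.

Because the benefit is documented in few lines and varies among subclones, include an unchanged plate for comparison. The resulting EC50 describes added estradiol under this feeding schedule, which the follow-up should share. Work that requires true estrogen deprivation still calls for stripped serum.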